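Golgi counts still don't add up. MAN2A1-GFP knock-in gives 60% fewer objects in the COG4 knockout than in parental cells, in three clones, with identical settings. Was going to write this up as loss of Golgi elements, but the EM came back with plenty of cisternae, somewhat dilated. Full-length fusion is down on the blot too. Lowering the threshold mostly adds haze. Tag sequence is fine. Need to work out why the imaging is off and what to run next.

Most likely I'm counting loss of the reporter. Golgi enzymes such as MAN2A1 depend on COG for recycling, and without it they scatter into vesicles and get degraded. That would explain the weaker band, the haze and objects falling below threshold, while EM still shows cisternae. I shouldn't write this up as loss of Golgi elements.

Next I'll stain parental cells and all three clones for GM130, segment on that channel in z-stacks, and measure GFP within the mask and across the whole cell. GRASP65 can be a second marker, but I'll avoid giantin, GPP130 and TGN46, which can also be COG-sensitive. Plenty of GM130 structures with little GFP would confirm reporter loss. If the GM130 count falls too, I'll check whether compacted or swollen elements are merging into single objects, using total volume per cell and EM morphometry.

To find where the protein goes, I'll try 100 nM bafilomycin A1 for 6 to 16 hours and blot for recovery of the fusion and for free GFP. Anti-GFP staining should reveal any quenched in lysosomes. If nothing recovers, I'll check the medium for shed enzyme and measure the mRNA.

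Re-expressing COG4 should restore both the band and the count. If it does, and GM130 holds up, the result is reduced MAN2A1 abundance and Golgi retention, with dilated cisternae.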